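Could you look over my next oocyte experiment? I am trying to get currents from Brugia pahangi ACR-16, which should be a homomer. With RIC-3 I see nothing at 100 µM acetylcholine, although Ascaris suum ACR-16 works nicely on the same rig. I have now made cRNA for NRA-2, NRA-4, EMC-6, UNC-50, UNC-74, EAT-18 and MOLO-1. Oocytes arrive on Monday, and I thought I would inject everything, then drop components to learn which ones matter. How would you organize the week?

I would start from RIC-3 and add one candidate per group. Your design needs the full mixture to work, yet helpers that each rescue a receptor can give little or no current together. You could discard a useful protein on the strength of a flat trace. The cause may be disturbed assembly or competition for translation.

1. On Monday, inject your receptor plus RIC-3 as the baseline, and the Ascaris receptor plus RIC-3 as the positive control.
2. Put most oocytes into baseline plus NRA-2, baseline plus NRA-4, and baseline plus EMC-6. Keep the NRA proteins apart even though they are considered partners. NRA-2 is the best bet, and your other four candidates can wait.
3. Use 12.5 ng of each cRNA in 50 nL, and inject enough to record 12 to 15 oocytes per group.
4. Test all groups on the same day with 100 µM acetylcholine. Continue at least through Thursday, since Wednesday's currents may be only half as large. Look for variable responses of tens of nanoamperes.
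5. Repeat the best group with your next delivery. Then add other proteins individually, keeping a combination only if it beats the best single addition recorded alongside it.
6. If no single addition works, try pairs. When comparing combinations, match total RNA with an unrelated cRNA so that you can tell interference from overload.
7. If currents stay too small for concentration-response curves, replace your receptor's large intracellular loop with the Ascaris loop and repeat the screen. This may raise current severalfold.
8. If you use that chimera, also make the reciprocal one and compare it with the Ascaris parent. Loop swaps can alter EC50 values, Hill slopes and relative agonist responses, so the pharmacology will be approximate.

This advice rests largely on noisy recordings from one receptor and its chimera, so let your own repeat decide which helper is best.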